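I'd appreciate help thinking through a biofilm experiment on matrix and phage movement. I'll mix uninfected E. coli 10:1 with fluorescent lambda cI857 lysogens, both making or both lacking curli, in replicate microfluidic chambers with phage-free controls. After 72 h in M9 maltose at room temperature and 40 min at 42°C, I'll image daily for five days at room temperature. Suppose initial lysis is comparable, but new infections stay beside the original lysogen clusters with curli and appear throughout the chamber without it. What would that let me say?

Your images record where phage-encoded fluorescence appears, so a new infection marks a place where a phage both arrived and found a susceptible cell. If curli had no effect on spread, comparable initial lysis should give broadly similar distributions around the source clusters in both backgrounds. Your phage-free chambers cover autofluorescence and damage from heating, and comparable lysis makes a weaker source an unlikely explanation for the confinement.

I did wonder whether the heat pulse and cI857 could create the pattern, since a synchronous burst is quite unlike occasional spontaneous induction. To explain your contrast, though, they would have to act differently in the two backgrounds. Both receive the same pulse, assembled curli fibres are stable at 42°C, and the repressor works again at room temperature, where the subsequent spread takes place. The pulse affects the size and timing of release, but it is unlikely to manufacture a local versus chamber-wide difference. If anything, a large burst is a demanding test of confinement.

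The other consideration is that a dark region could mean either that phage never arrived or that the cells there were shielded. Likewise, without curli, phage could travel freely or ride on loosened cells. These alternatives limit how precisely you can name the mechanism, but all are consequences of having or lacking curli, so they leave the main conclusion intact.

You could therefore say that curli-dependent biofilm structure confines the spread of lambda infection released from within, keeping new infections near the source lysogens, whereas without curli infection spreads throughout the chamber. I would show this as the distance from each new infection to the nearest original cluster, relative to where susceptible cells were available. Describe it as spread after synchronous induction, and reserve claims about direct binding or slower diffusion of virions for particle tracking.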